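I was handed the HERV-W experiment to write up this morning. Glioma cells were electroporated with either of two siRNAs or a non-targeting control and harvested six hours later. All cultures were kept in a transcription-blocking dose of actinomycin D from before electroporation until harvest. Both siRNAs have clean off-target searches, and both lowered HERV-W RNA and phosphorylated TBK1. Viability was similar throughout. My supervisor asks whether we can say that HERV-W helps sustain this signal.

My first question is whether other retroviral families could have dropped along with the target. That can happen after a knockdown, possibly because weaker interferon or NF-κB signaling reduces transcription from their promoters. A sequence search would miss it, so in transcribing cells I would measure several expressed families, however distant, before assigning credit.

These cultures, though, had transcription blocked in every arm before the siRNAs arrived. Promoters that are already shut down cannot become quieter in the knockdown than in the control. That route is closed, and I see no reason to build a family panel to look for it.

What remains is ordinary off-target silencing, and the searches and two agreeing siRNAs are the usual evidence against that. I will check the no-reverse-transcriptase wells, calculate remaining HERV-W as 2^(−ΔΔCt) against long-lived reference RNAs, and normalize phosphorylated TBK1 to total TBK1, with confidence intervals across replicates. Then I will write that the results support a contribution of HERV-W to TBK1 phosphorylation under these conditions.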